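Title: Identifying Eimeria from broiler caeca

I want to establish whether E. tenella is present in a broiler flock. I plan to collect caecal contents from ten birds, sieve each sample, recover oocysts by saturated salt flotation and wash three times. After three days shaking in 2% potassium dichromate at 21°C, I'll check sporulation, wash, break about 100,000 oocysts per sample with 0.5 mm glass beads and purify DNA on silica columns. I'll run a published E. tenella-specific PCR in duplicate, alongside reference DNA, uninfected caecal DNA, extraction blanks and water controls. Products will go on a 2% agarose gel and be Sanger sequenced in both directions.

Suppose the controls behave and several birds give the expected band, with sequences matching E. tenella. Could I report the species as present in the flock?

The claim is presence, so we need to ask whether anything could give us an E. tenella sequence without that species being in the birds. Field samples differ from clean reference DNA in carrying inhibitors, dichromate residue and tough oocyst walls. Washing, bead beating and silica purification address these, and any remaining problem would weaken the signal. That could make a negative bird hard to interpret, but it would not create our positives.

Sporulation at 21°C is slower than at the warmer temperatures often used, but we allow three days with shaking and check the result. Unsporulated oocysts contain DNA anyway. Flotation, sporulation and breakage may also favor some species over others, so 100,000 oocysts need not yield equivalent template across samples. That would matter if we were estimating species proportions, but detection does not require equal recovery.

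Could a relative mislead us? E. necatrix also forms oocysts in the caeca, and uninfected caecal DNA does not test cross-reaction with it. However, we are using species-specific primers and reading the product in both directions, so a relative's amplicon should reveal itself by its sequence even if the band size matched. Contamination with reference DNA or old PCR product would give the correct sequence, but clean extraction blanks and water controls, together with duplicate positives from several birds, make that unlikely.

We should also consider what presence means. A live vaccine could supply E. tenella oocysts, and birds could swallow some from the litter, but either way the species is in the flock. We are not claiming that it is a field strain or that it is causing disease. Likewise, ten birds could miss a rare infection, but that limitation does not undermine one we have found.

I would go ahead as planned. With those results, the risk of a false identification is very low, and we could report E. tenella as present in the flock with high confidence.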